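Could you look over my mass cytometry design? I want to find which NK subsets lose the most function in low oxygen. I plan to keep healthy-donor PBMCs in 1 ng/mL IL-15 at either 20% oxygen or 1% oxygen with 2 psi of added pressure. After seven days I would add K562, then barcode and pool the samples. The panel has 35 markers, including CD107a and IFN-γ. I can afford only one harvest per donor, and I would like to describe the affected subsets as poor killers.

Spend your one harvest on day 3. At that point, hypoxic NK cells in these cultures give less CD107a and IFN-γ against K562. By day 7, degranulation matches the control and IFN-γ is higher in hypoxia. Metal tags will report the same biology as fluorochromes, so you would be searching your clusters for an overall loss that had already gone.

Keep the PBMCs whole, because enriched NK cells do not show the IFN-γ suppression. Challenge for five hours at each culture's own oxygen level, with labeled anti-CD107a present and secretion blocked for cytokine staining. Give every donor and arm a barcoded well without targets. Within each subset, subtract that background, then report both arms and the donor's hypoxia/normoxia ratio.

Your panel cannot identify poor killers. Hypoxic enriched NK cells still kill badly on day 7, when their CD107a looks normal, so that label requires a separate measurement of target death. Move the harvest to day 3, and describe the subsets by their loss of degranulation and IFN-γ.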